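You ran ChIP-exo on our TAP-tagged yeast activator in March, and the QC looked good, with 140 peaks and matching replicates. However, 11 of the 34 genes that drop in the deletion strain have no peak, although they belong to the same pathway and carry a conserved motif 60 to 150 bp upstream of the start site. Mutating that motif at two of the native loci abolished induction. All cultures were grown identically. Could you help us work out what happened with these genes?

If the motif matches the one under your 140 peaks, these are probably direct targets that ChIP-exo missed, which can happen despite good QC. If it differs, suspect a second factor, since your mutations show that the site matters but not who binds it. Make that comparison first, then consider these causes:

1. The activator is bound but poorly captured. This close to the start site, initiation machinery may obstruct crosslinking or antibodies, though that is uncertain, so check whether your detected sites lie farther upstream. A pathway-specific partner could also bury the tag or tether the activator. Look at any published ChIP-seq, then try ChEC-seq with a free MNase control, or move the tag to the other terminus. A second negative ChIP won't exclude binding.
2. The activator controls another regulator that binds the motif. Look for transcription factors among the 23 bound, responsive genes, and check the motif against YeTFaSCo. Then ChIP the best candidate.
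3. The TAP tag disrupts function at these promoters. Compare induction in tagged and untagged strains by RT-qPCR, and retag if it is impaired.
4. Weak peaks were filtered out. Plot raw reads across all 11 motifs against an untagged control, which is worth doing before any bench work.

If the motif contains adjacent pyrimidines, UV footprinting (CPD-seq) tests occupancy without crosslinking or antibodies. Compare irradiated cells with irradiated naked DNA, looking for altered damage that vanishes in the deletion strain.

The best test of regulation is auxin depletion or anchor-away, followed by nascent RNA measurement. A drop within 10 to 20 minutes supports direct control, while a lag behind known targets suggests an intermediate. Include your two motif mutants in any new binding assay, because real signal should disappear there. Meanwhile, list all 11 as candidate direct targets with binding unconfirmed.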